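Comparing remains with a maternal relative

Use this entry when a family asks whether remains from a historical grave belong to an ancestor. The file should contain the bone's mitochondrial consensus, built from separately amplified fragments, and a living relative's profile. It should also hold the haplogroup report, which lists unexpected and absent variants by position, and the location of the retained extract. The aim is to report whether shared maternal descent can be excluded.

A rushed comparison can exclude a true relative because most of the consensus came from somebody else. One discordant fragment is usually the misplaced one, but it may alone represent the bone.

1. Map unexpected and absent variants onto the fragments, and seek a second lineage explaining them. Since mtDNA does not recombine, switches at fragment boundaries suggest exchanged samples.
2. Where fragments conflict, re-amplify both sides from the retained extract, as old products perpetuate swaps. Read the entire discordant fragment with its overlaps, and diagnostic sites in at least one majority fragment. Confirming only the oddity leaves the rest unverified.
3. Type each result independently, so that the majority cannot outvote it. Replace the whole discordant fragment if it now matches a confirmed majority. Resequence everything if the majority changes. Investigate contamination or nuclear copies if both lineages remain.
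4. Review markers, raw overlaps and possible donors in the batch, because an exchange can spoil two cases.
5. Compare with the relative only once the data fit one lineage, since a composite represents nobody.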